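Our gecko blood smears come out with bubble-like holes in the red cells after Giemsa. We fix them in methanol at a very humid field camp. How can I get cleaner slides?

This sounds like water artefact. Methanol absorbs moisture quickly in humid air, and damp fixative or a slowly drying smear leaves refractile holes in the red cells.

Start with fresh absolute methanol, carried in small, full, tightly capped bottles. Fix for two to three minutes in a screw-top jar, and replace the methanol at least daily, or every session in very wet weather. Keep bottles and slides at air temperature, since anything taken from a cooler collects condensation.

Next, speed up drying. Make thin smears and dry them immediately with a battery fan, without breathing on them. Fix as soon as they are fully dry, fan them dry again, and store them in an airtight box with silica gel. If the fan isn't enough, rest them briefly on a barely warm hand warmer.

To find the weak step, make four smears from one gecko and compare old and fresh methanol, each with your usual drying and with the fan. Check them at 400x before staining, as holes already visible then rule out the Giemsa.

If camp fixation still fails, keep smears over silica gel and fix them indoors within a day or two, letting the box reach room temperature before opening. Existing holes are permanent, but the thin end of the smear dries first and is often still readable.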